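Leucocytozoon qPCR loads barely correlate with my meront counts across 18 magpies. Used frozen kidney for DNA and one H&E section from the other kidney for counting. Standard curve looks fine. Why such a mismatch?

Most likely the two methods are measuring different things. Kidney DNA includes gametocytes in trapped blood, so a bird with no meronts can still give a high load. Score gametocytes on smears or in the section's vessels, or run qPCR on blood if you have it, and see whether that tracks the kidney values better.

Sampling is the next problem. Meronts are patchy, and one section from the opposite kidney says little about the piece you extracted. Count three to five levels at least 100 µm apart, expressed per square millimetre. If levels disagree widely, you need more. Record parasite area too, because one mature meront holds far more genomes than a young one.

A good standard curve doesn't exclude inhibition or uneven DNA input. Normalise to a single-copy host gene and rerun a few extracts at 1:10, expecting a shift of about 3.3 cycles. Also check whether your primers amplify Haemoproteus or Plasmodium.

The best matched comparison is qPCR on scrolls cut beside the counted sections, using an amplicon under about 150 bp. Add in situ hybridization if small meronts are hard to recognise. Use Spearman correlation with a confidence interval, as 18 birds will give an imprecise estimate.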